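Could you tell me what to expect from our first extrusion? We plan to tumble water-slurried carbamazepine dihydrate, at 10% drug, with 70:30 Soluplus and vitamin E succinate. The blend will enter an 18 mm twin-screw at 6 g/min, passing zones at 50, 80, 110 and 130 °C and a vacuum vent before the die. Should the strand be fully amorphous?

Most people would worry about steam, but the water is only around 1% of the mixture and your vent gives it an exit. I'm more concerned that two ingredients share one heating ramp while changing at different temperatures. When one passes through a brief useful state before the other can receive it, that state goes unused.

Your dihydrate loses water at 40–80 °C, probably becoming disordered, and recrystallizes at about 85–90 °C, while the polymer is still too stiff to take it up. Expect residual crystals, and no advantage over anhydrous drug.

Melt the carrier first, cool it, and only then add the hydrate. Feed Soluplus and plasticizer alone through two kneading blocks at 140 °C. Set the drug port and everything downstream to about 60 °C, and measure the melt, which can run 5–10 °C hotter. Meter in the dihydrate from a second feeder immediately before a 90° kneading block, starting at 200 rpm.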